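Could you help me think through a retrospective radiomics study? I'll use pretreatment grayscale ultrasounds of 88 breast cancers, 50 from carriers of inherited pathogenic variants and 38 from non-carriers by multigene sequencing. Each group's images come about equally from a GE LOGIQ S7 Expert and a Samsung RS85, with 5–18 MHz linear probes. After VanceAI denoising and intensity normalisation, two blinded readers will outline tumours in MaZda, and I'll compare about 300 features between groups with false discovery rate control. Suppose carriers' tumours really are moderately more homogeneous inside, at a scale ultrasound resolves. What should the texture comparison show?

Your two scanners will certainly give different texture values, because speckle, frequency and built-in processing all differ. To create a false group difference, though, scanner would have to be associated with carrier status, and yours are about equally represented in both groups. What remains is extra scatter. A scanner offset as large as the within-scanner standard deviation would shrink a standardised effect by only about a tenth, and including scanner in the model recovers most of that.

I would also think about VanceAI, since a photographic denoiser can treat real echo texture as noise. It will probably alter the finest features most. To erase your effect, it would have to flatten resolved patches of differing echogenicity as well as fine speckle, and denoisers generally preserve such structure better. It is applied to both groups, so some attenuation is more likely than disappearance or reversal. Repeating the extraction on the original images, with the same outlines, will show how much it matters.

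The practical limit is the size of the effect. With 50 and 38 tumours, a difference of half a standard deviation gives a test statistic of roughly 2.3, which is borderline after correction, whereas 0.8 gives roughly 3.7. Many of your 300 features measure similar things, so a real difference should move several together, which helps under false discovery rate control.

You should see a coherent shift towards homogeneity in carriers, with higher inverse difference moment, angular second moment and long-run emphasis, and lower entropy and contrast. The distributions will overlap substantially, and the direction should agree on both scanners. I would expect a cluster of related features to lead the ranking and to survive correction if the effect is towards the upper end of moderate, with few or none surviving at the lower end.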